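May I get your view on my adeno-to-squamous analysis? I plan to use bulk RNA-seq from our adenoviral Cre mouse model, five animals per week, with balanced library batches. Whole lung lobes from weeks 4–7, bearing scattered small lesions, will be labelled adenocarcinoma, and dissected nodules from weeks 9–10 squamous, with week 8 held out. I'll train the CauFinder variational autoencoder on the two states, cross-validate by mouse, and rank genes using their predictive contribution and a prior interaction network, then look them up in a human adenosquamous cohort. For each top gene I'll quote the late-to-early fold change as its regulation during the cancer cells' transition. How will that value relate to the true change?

I start with what the reads measure, which is each gene's share of the RNA in whatever tissue was collected. Early on, that is mostly normal lung with a few lesions. Later, it is mostly tumour. The sampling method changes exactly when the label does.

If the cancer cells never changed at all, what would I see? Taking rough, illustrative tumour RNA fractions of 5% early and 70% late, a constant tumour-specific gene would rise 14-fold. A normal lung gene would fall about threefold or more. Alveolar genes such as Sftpc would drop, convincingly mimicking loss of adenocarcinoma identity. These shifts are as large as the regulation being sought.

Could the analysis rescue this? Balanced batches don't address composition, and cross-validation would reward it, because every mouse carries the same distinction between lobe and nodule. Week 8 would largely follow however it was sampled. The network prior and human lookup could favour real cancer genes without validating their fold changes.

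So I expect the quoted value to be dominated by tumour enrichment for many top genes. It will overstate induction of tumour-enriched genes, hide or reverse their real decreases, and show false repression of normal lung genes. Squamous markers may truly rise, but by a different amount, and no single correction factor will apply. I would microdissect or sort tumour cells identically at both stages, with histology confirmed, or compare malignant cells by single-cell sequencing. Until then, I would call it only a late nodule versus early whole-lobe difference.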